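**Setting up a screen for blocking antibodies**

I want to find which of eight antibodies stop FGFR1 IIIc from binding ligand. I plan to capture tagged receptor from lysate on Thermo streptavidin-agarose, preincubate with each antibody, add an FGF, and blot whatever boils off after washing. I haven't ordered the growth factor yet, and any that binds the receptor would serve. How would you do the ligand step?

**Best answer**

Your screen looks for a signal to disappear from a solid, so ask what that solid would hold anyway. Gels have a vast internal surface, and anything lodged there sets a floor under the measurement. People who label protein synthesis in marine microbes lose faint cells in the background if they embed in agarose first, possibly because it retains the dye.

Your equivalent of that dye is the growth factor. An antibody could block the receptor completely and leave resin-bound ligand untouched, so you would score a good blocker as weak and discard it.

Order FGF2. FGF1 is tempting because it is less basic and binds all the isoforms, but it can bind strongly to this resin without any receptor. Begin with 5 µg FGF2 per sample for an hour at 4°C, then wash with lysis buffer containing 0.3% Nonidet P-40, followed by PBS. That is a generous dose, so titrate down before rejecting a competing antibody. Include FGF2 with empty beads, which should give far less signal than receptor beads without antibody and marks the level expected for complete blocking.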